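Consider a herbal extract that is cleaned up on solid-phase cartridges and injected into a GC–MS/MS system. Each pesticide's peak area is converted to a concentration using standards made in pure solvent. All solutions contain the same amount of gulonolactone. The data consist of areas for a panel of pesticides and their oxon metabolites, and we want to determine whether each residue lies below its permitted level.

A peak area depends on how much analyte survives preparation and how strongly the survivor responds. Let k be the solvent calibration slope, p the surviving fraction, and m the response in matrix relative to solvent.

At equivalent concentration x, after subtracting unspiked responses, a solvent standard gives A = kx, a post-cleanup spike gives B = mkx, and a pre-extraction spike gives C = pmkx. Hence m = B/A, p = C/B, and apparent recovery is R = C/A. The reported concentration is Rx.

Ordinary practice assumes that protectant makes m equal one, or that oxon enhancement errs safely upward. Yet for paraoxon-methyl and fenchlorphos oxon, m can be about one half with gulonolactone in both solutions. Replicates share that factor, so precision cannot expose it.

Protectant and matrix together may cause this suppression while improving other analytes. The mechanism and its generality are unproven, so measure A, B and C in triplicate around the limit, with and without protectant. Require R of 70–120% and RSD of at most 20% per analyte. Low p requires different preparation. Low m requires protectant-free injection, matrix-matched calibration or standard addition, verified by an independent spike at the limit.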